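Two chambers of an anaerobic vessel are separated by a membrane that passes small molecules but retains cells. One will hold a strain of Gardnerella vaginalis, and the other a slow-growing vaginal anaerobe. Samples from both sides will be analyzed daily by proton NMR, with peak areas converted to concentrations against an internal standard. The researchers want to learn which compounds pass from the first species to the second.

Start with what the spectra measure. Summed over both chambers and corrected for sampling, each compound obeys this balance:

Final amount = starting amount + production − consumption.

The recipient cannot consume more than is available. If the medium contains no formate and the donor makes none, uptake is zero whatever the recipient's abilities. Replication and a stronger magnet cannot change that.

Production, in turn, depends on the enzymes of the particular strain in the chamber. Type status appears nowhere in the balance. Indeed, the type strain ATCC 14018 has a premature stop codon in its pyruvate formate-lyase gene and contributes no measurable formate. UPII 315-A, in common with other Gardnerella, supplies it, and an Eggerthella-like anaerobe can take it up. The donor must therefore be verified first.

1. Each product requires a complete pathway, so list its enzymes, including the lyase's activating enzyme, and compare their genes across the species.
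2. Homology survives inactivation, so read each correctly identified candidate's genes for stops, frameshifts and truncations.
3. Intact genes do not guarantee output, so measure triplicate anaerobic monocultures at about 48 hours and subtract uninoculated medium. Choose a proven secretor, using type status only to settle a tie.
4. Substrate can limit production, so try roughly 10 and 100 mM pyruvate if formate is low. Monitor growth, which may suffer.
5. Confirm the source with 1 mM sodium hypophosphite, an inhibitor of the lyase. Expect most formate to vanish with little loss of growth.
6. Consumption also needs an enzyme, so include a recipient encoding formate dehydrogenase. Follow formate and pH for about five days against vessels with a mock-inoculated second chamber.
7. A partner might alter production, so confirm uptake in sterile spent medium. Test benefit separately through viable counts with and without 20 mM formate.

The stop codon's causal role remains unproven, and few isolates have been examined, which makes the direct measurement in step 3 essential.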